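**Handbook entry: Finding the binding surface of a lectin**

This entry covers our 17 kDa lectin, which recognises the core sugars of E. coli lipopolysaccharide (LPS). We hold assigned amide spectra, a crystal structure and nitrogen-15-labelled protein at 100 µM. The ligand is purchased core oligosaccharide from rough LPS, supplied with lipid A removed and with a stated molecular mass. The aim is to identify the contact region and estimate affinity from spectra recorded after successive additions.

Intact rough LPS can conceal binding because its lipid A drives aggregation and leaves little ligand accessible. In that situation, smooth LPS is preferred for its better dispersal. Our ligand has no lipid A and dissolves as an ordinary sugar, so use a standard molar titration.

1. Prepare protein and a concentrated oligosaccharide stock in the same buffer, and check the pH of both. A mismatch can move peaks and imitate binding.
2. Establish both concentrations carefully, using quantitative proton NMR for the sugar if necessary. Dried sugars retain water and salt, and concentration errors carry into the affinity.
3. Record a ligand-free HSQC spectrum. Keep the temperature and acquisition settings fixed thereafter so that spectra remain comparable.
4. Add 0.25, 0.5, 1, 2, 4, 8 and 16 equivalents, recording a spectrum and correcting for dilution each time. Continue if peaks are still moving, since lectins often bind weakly. Equivalents are meaningful because all the dissolved sugar is available.
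5. Follow each peak through the series. Steady movement along a straight line is consistent with a single binding event in fast exchange. Note broadened peaks separately, because their positions may be unreliable.
6. Combine the changes as √(ΔδH² + (0.14ΔδN)²), which allows for the wider nitrogen scale. Mark values above twice the standard deviation on the structure. A compact patch indicates the binding region, although it does not give the sugar's orientation.
7. For peaks in fast exchange, fit Δδ = Δδmax × (S − √(S² − 4PL))/(2P), where P and L are total protein and ligand concentrations and S = P + L + Kd. This one-site expression accounts for ligand taken up by the protein.
8. Report a shared Kd with its uncertainty if the curves approach a plateau. If neither positions nor intensities change, report no detectable binding to this oligosaccharide over the tested range, since poor dispersal cannot explain that result.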